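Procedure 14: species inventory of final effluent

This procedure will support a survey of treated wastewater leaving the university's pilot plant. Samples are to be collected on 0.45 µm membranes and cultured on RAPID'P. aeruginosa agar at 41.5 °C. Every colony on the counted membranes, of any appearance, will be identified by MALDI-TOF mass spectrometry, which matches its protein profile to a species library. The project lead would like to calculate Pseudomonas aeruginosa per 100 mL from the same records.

These records arise when bacteria trapped on a filter multiply into colonies, each of which is then given a species name. Selective agar suppresses much of the effluent community, but some other organisms grow alongside P. aeruginosa.

That becomes a problem when membrane growth is accepted as proof of identity. For treated effluent on this agar at 41.5 °C, about a third of blue, green or brown colonies are false positives. Laboratories that score by eye remove most of them by restreaking on the same agar and discarding whatever fails to regrow. In this survey every colony is identified, so other organisms are excluded by name, however they came to grow. Neither a regrowth screen nor a colour rule is needed.

1. Mix the sample and filter several measured volumes. A range makes it likelier that one membrane will have well-separated colonies.
2. Place the membranes on the agar without air bubbles, and incubate at 41.5 ± 1 °C for 21 ± 3 hours. Fixed conditions keep sampling dates comparable.
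3. Choose the countable membranes and number all their colonies. Numbering ties each identification to one colony and one filtered volume.
4. Prepare each colony for MALDI-TOF according to the instrument's normal procedure. Include all shades, because the calculation assumes a complete inventory.
5. Record the species using the laboratory's normal acceptance criteria, so that all identifications meet the same standard.
6. Add up the colonies identified as P. aeruginosa. No confirmation fraction is needed, because there was no subsampling.
7. Divide that total by the millilitres passed through the counted membranes and multiply by 100 to put it on the reporting scale. Enter this figure as P. aeruginosa colony-forming units per 100 mL.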